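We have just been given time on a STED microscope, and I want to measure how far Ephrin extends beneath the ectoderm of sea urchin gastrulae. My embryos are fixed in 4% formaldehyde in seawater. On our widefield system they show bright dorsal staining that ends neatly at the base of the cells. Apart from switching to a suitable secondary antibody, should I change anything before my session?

Change your fixative. Most Ephrin sits on cytonemes, thin basal projections up to 15 µm long. Routine formaldehyde, whether in seawater or buffer, loses them while leaving convincing ectodermal staining, as does methanol. STED cannot recover them.

Drain live embryos and fix for 20 minutes in at least 20 volumes of 4% formaldehyde in cytoskeleton-stabilizing PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). These amounts are conventional starting values, so first confirm with phalloidin that spare embryos retain long basal threads.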